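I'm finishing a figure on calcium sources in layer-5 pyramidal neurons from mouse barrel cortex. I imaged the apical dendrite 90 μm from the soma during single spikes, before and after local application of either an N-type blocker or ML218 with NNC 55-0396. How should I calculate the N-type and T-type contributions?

First image voltage at that spot under each treatment, because subtraction requires an unchanged spike. Your T-type cocktail can shrink it, so even a one-third calcium drop would leave the T-type contribution unresolved. N-type block can broaden it by removing BK potassium channel activation, pushing calcium up.

Then retest N-type block with BK already blocked by 1 μM iberiotoxin. Use 1 − (calcium with both)/(calcium with iberiotoxin) to estimate its contribution to the broadened spike's signal. Results elsewhere are mixed, so verify each effect's direction and magnitude yourself.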